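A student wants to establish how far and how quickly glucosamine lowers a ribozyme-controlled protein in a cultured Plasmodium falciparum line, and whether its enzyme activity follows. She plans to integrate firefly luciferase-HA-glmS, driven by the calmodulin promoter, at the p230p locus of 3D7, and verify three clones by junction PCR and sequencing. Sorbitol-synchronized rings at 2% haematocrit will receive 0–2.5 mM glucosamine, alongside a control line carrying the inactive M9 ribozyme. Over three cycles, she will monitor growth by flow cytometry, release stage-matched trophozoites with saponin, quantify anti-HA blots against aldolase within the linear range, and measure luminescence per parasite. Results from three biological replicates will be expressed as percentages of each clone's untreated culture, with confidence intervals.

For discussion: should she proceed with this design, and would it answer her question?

The comparison that carries this experiment is treated against untreated culture, so I would first ask what glucosamine does besides activating the ribozyme. At higher doses it can slow parasite development, and because calmodulin promoter output varies through the cycle, younger parasites could masquerade as knockdown. However, 2.5 mM is usually tolerated by 3D7, she follows growth, and she harvests matched stages. Any remaining effect on transcription, translation or luciferase itself should also appear in the M9 line, which receives the same treatment but cannot cleave its transcript.

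The denominators deserve a look too. Aldolase is glycolytic and its abundance changes with stage, so an amino sugar might conceivably shift it. Again, M9 would expose that, and luminescence per parasite provides a measurement that does not depend on aldolase. Saponin would lose a reporter exported to the vacuole or red cell, but this luciferase has no secretion signal and should remain inside the parasite. Differences in starting expression are handled by referring each clone to its own untreated culture.

The construct raises little concern. The p230p locus is dispensable in asexual blood stages, and its role in mosquito transmission is irrelevant here. Firefly luciferase generally tolerates a C-terminal tag. Because the ribozyme removes RNA, existing protein must decay or be diluted, but that lag is part of what she wants to measure. Sampling trophozoites resolves it in steps of roughly 48 hours, which suits a description of knockdown over three cycles. Activity could diverge from the blot if inactive protein lingers, and measuring both, with blots in their linear range, is how she would find out.

I would have her go ahead as planned. I am fairly confident that the risk of mistaking toxicity or developmental delay for knockdown is low with these controls. The design should tell her how far this reporter falls, by which cycle, and whether activity follows, with the numbers describing this luciferase construct under these culture conditions.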